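An hour in concentrated cycloheximide looks like a thorough way to freeze ribosomes before mapping their partners. Yet it can sharply reduce the signal from a partner protein that brief, mild treatment preserves, probably because the cell reacts by halting the start of translation.

Primary blood vessel cells present a similar difficulty. They express introduced plasmids poorly, probably because they detect foreign DNA and mount a defence that suppresses it. In both cases, a step intended merely to prepare cells appears to provoke them.

Consider a worked case.

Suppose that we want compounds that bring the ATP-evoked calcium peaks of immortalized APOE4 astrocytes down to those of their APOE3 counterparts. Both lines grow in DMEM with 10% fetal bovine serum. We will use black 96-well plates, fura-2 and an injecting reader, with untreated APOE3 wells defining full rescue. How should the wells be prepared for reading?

Preparation usually means replacing the cells' surroundings just before measurement, and living cells can respond before the instrument starts. A saline wash would correspond to the ribosome drug or the plasmid, and the peak to the signal being distorted. Here the reference wells would read high, leaving no gap for a compound to close.

That direction could not be deduced from the parallels. It is a property of these lines that 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, erasing a roughly 2.5-fold difference, probably through lipoprotein loss. Shortening the exposure, which works for cycloheximide, is therefore impractical. Wash and read in phenol-red-free, HEPES-buffered DMEM with 10% serum from one lot. Allow 20-30 minutes in it after dye loading, and use it for the compounds and the 100 µM ATP. Reserve serum-free wells as a separate condition, excluded from the rescue calculation.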